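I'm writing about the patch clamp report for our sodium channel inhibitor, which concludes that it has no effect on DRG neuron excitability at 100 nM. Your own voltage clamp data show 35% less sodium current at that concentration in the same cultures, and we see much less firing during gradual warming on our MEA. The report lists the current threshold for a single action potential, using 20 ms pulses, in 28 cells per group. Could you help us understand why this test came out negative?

The likeliest explanation is that our test was insensitive to partial sodium channel block. The report should have concluded only that single-spike current threshold was unchanged, and your MEA result is compatible with that. There are three possible contributors, in order of likelihood.

1. Neurons have sodium current to spare for one spike. An abrupt 20 ms pulse can outrun channel inactivation and trigger it despite 35% inhibition, whereas gradual depolarization, as during warming, and repeated firing use up that reserve. Slow ramps and one-second steps to four times threshold would test whether this holds for your compound.

2. Block may depend on voltage or use. Many inhibitors favor inactivated channels, so we should compare firing from about -70 and -55 mV and during 10 to 20 Hz trains.

3. Temperature or cell selection may matter. Warming changes channel gating and recruits heat-sensitive neurons, which may have been a minority of those patched.

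I'd start with ramps and long steps in every cell before, during and after 100 nM, with matched vehicle controls and a positive control such as lidocaine. We would increase one-second ramps up to a fixed ceiling and compare the current needed to fire and the fraction of cells responding. Cells that fail on ramps but still fire to steps would count as above the ceiling, since dropping them would understate any effect. Meanwhile, the existing traces can be checked for a slower spike upstroke, which tracks sodium current more closely than threshold does.

If firing remains unchanged, we should reproduce your warming protocol in current clamp. A smaller underlying depolarization would suggest that the compound also affects heat transduction.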